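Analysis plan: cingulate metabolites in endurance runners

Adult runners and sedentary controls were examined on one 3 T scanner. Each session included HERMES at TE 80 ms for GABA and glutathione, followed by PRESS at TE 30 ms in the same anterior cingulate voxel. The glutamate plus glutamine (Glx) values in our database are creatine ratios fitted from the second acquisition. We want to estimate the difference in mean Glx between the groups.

Our Glx comes from PRESS at 30 ms, so the usual comparison applies. Trouble arises when adult Glx is taken from HERMES, whose sum spectrum tends to give greater relative scatter than its GABA difference spectrum and can reflect linewidth. Neither reliably preserves PRESS rankings, even rescaled, although reports are mixed and anyone substituting them should check against paired scans.

We make no such substitution. We will check spectral quality in both groups, regress PRESS Glx on group and linewidth, and report the adjusted difference with its 95% confidence interval.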